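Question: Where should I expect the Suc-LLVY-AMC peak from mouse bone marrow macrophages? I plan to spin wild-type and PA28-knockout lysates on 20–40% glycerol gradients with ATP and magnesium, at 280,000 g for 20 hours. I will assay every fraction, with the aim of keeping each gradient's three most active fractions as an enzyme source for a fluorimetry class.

Best answer: A knockout paired with a bulk activity assay catches the eye, because remaining enzyme forms can keep a signal going and conceal what is missing. Macrophage cleavage can indeed look nearly normal without PA28, and it is an inconsistent guide to LMP7 too. Reports vary, so anyone diagnosing those losses should blot for both and check their assay with knockouts.

That concealment matters only if you infer composition from activity. You are choosing fractions for their ability to cleave the peptide, which is exactly what you measure. Whichever particles are responsible, the most active fractions are the ones you want.

Expect the wild-type peak near 31–33% glycerol, with the knockout probably similar. Assay with about 100 μM substrate for 30 minutes at 37°C, and keep the top three fractions from each gradient as planned.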